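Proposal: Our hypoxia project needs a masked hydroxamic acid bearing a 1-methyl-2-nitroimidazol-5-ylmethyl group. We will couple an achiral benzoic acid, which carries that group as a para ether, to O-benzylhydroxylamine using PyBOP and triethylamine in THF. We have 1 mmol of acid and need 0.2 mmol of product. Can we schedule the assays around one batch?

Review: Racemisation, the customary concern in couplings, cannot affect an achiral acid.

The schedule relies on a preformed reagent lasting long enough to react, and a reagent that decomposes first can sink an otherwise routine route. The nitroimidazole caught my eye because O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine is unstable, for unknown reasons. To put that group on a hydroxamate oxygen, one makes the hydroxamic acid first and alkylates it.

Here, however, the nitroimidazole arrives as an ether on the acid, so that hydroxylamine is never made. Your nucleophile is the benzyl compound, which generally couples in about 60–90% yield under these conditions. Even the low end would supply three times what you need. Run the coupling as written and schedule around one batch.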